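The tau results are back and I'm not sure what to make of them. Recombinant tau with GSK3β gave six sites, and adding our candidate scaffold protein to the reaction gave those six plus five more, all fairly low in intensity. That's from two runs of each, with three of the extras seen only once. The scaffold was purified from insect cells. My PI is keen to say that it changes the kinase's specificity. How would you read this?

I wouldn't claim a change in specificity yet. My first suspicion is a kinase that copurified with the scaffold, since insect cell preparations often carry them and tau is a substrate for many. It could phosphorylate tau directly or prime it for GSK3β, which favours sites four residues upstream of an existing phosphate.

The extras could also be present in both conditions and only sometimes detected, especially the three seen once. They may not need added kinase at all, since bacterially made substrates can show faint, sporadic phosphosites. Not every preparation does, so check your tau with the ATP control below. Check the extras' localisation and extract their ion chromatograms from all four runs. If the original six rise too, the scaffold may simply increase overall activity. A true change in preference is possible, but comes last.

The key experiment is tau plus scaffold and ATP, without GSK3β. Run it in triplicate alongside tau with ATP alone, tau with GSK3β, and the full reaction with and without about 1 µM CHIR99021, using one tau batch and identical processing. Count only sites that rise reproducibly above tau with ATP alone, including the original six. Of those, sites appearing without GSK3β or surviving inhibition point to a contaminant. Inhibitor-sensitive sites could still depend on priming, so look for new phosphates four residues downstream, and repeat with further purified or bacterially expressed scaffold.

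If the effect survives, run a time course and compare sites at matched overall phosphorylation. A reproducible shift in their proportions, ideally lost with a binding-defective scaffold, would support your PI's claim. For now, you can say that five additional candidate sites were detected with the scaffold preparation.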